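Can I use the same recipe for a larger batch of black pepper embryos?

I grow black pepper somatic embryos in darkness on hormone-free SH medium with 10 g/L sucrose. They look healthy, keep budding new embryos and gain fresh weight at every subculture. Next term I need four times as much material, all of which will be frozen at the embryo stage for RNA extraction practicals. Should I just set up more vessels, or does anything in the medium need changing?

Just set up more vessels. Sucrose becomes a problem in black pepper when embryos are converted into plantlets for soil. At that stage it gives weak taproots and poor survival, and 30 g/L glucose should replace it. Your material goes into the freezer as embryos, so it never needs a working root, and continued budding is exactly what you want. In fact, 3% glucose would suppress it. Stay with 10 g/L sucrose in darkness, keep the same inoculum per vessel, and prepare four times as many, plus a few spares.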